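At 15%, the detergent Tween-20 is supposed to break up the tiny membrane vesicles found in plasma. Yet an assay that counts objects bearing two vesicle proteins can read higher afterwards, probably because the fragments still carry both and are counted separately.

A protein blot ought to be blank when probed for the lipid 9-O-acetyl-GD3. Leukemia extracts instead give many bands, probably because the antibody recognizes sugars that also occur on proteins and survive blotting. Each assay responds to a small feature, whether or not the expected whole is present.

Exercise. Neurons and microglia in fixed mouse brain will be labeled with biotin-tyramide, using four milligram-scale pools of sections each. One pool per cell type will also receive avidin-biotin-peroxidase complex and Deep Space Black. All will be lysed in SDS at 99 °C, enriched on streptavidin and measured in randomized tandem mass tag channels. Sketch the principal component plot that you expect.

Solution. Two samples undergo an extra treatment that seems likely to silence them, so ask whether the feature being recognized persists. Protein-bound biotin corresponds to the markers on the fragments and the sugars on the blot. It stays attached, and hot detergent probably removes the avidin covering it. A sketch with two failed outliers underestimates what is recoverable, and would lead you to discard a quarter of your samples.

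The analogies cannot say whether signal rises, falls or holds steady. For this stain and lysis, abundances are known to be broadly similar, although small effects remain possible.

Draw two clusters of four, separated by cell type, with each stained pool among its partners. At the bench, retain these pools as replicates and give them the full hour at 99 °C in 4% SDS. Then test your sketch against the real plot, and compare total signals before normalization, which could otherwise hide a general loss in the stained pools.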